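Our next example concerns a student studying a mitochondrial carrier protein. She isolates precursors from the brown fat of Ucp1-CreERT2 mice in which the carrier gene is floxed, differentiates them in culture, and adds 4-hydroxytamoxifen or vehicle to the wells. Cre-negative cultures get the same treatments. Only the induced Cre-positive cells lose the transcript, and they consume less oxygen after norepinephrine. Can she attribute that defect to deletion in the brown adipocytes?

Yes, she can. Think about when we would hesitate. If you give tamoxifen to a whole mouse, this driver can recombine in a small fraction of choroid plexus cells, even with normal target mRNA in hypothalamus, striatum and peripheral organs. The evidence for that is limited, so before explaining a whole-body phenotype, you would look for yourself with a fluorescent reporter cross, pick tissues for PCR accordingly, and name the choroid plexus in your report.

But where did she put the drug? She put it in the wells, and she measured respiration in those same cultures. There is no brain in the dish, and no unsampled organ can be changing her oxygen readings. A reporter survey would add nothing to this conclusion.

So she proceeds in the ordinary way. She normalizes her qPCR to stable reference genes, confirms that the protein has gone, and checks that the cultures differentiated equally well. She then compares respiration across independent preparations, with the Cre-negative wells controlling for the drug, and reports a defect in cultured brown adipocytes.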